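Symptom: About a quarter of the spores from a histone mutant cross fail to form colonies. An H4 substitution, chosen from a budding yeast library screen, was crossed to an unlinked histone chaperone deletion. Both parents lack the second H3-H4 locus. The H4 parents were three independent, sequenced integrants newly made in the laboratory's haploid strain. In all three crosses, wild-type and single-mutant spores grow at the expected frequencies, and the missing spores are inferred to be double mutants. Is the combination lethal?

Diagnosis: Yes, read this as synthetic lethality. Dead spores can mislead when a parent comes directly from a library, because a stock that has become diploid still mates and then produces spore death across genotypes. These parents were freshly and independently constructed, and only the double mutants die, so there is nothing to rebuild.

Action: Tabulate the tetrads, assigning genotypes to dead spores from their living sisters. Losing one spore in four is expected for two unlinked mutations that are lethal together. Inspect those spores under the microscope for germination, and report the interaction.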